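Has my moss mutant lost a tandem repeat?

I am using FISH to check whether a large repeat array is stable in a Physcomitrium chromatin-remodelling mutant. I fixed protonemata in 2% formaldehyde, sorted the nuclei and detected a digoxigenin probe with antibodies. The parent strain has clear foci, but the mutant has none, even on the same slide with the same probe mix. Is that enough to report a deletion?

Blank nuclei arise either when the target is gone or when the preparation prevents its detection. Formaldehyde can suppress a high-copy signal in just one genotype, possibly by hindering denaturation or probe access. Your parent control therefore shows that the probe works, but it cannot establish a deletion.

Hybridize the probe to chromosome spreads of both strains fixed in 3:1 ethanol and acetic acid. A mutant signal rules out complete loss of the array and directs attention to your preparation.

Then lower the formaldehyde. Try 0.1%, 0.3% and 1% on both strains without varying time or temperature. Record the proportion of intact nuclei with signal, diffuse patches included, and settle on one level that preserves DAPI outlines and detects the array similarly well in both. Make sure the parent's pattern holds and that hybridization has not distorted nuclear size or shape in either strain. Report those proportions with your images.

The case for 0.1% is qualitative and comes from a single Marchantia repeat, so let your own series set the value for moss.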